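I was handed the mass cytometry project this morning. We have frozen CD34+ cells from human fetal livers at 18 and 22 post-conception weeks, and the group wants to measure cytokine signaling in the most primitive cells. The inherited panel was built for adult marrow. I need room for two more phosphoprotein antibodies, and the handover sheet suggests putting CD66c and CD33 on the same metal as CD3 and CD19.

Ordinarily I would pool those antibodies and discard whatever stains, but that assumes they all spare primitive cells. In liver of this age, CD66c is broadly present on CD34+ cells, and so is CD33. I could throw away most of my progenitors, and a shared metal would leave me unable to tell which antibody was responsible. Detecting by mass does not change what is on the cell.

So each candidate gets its own metal in a pilot. I'll block Fc receptors, include adult blood mononuclear cells for intensity comparison, and set boundaries with metal-minus-one controls on fetal cells. I mustn't call the biggest peak negative just because it is biggest.

Then I'll gate CD34+CD38−CD45RA− cells, find those coexpressing CD90 and CD49f, and divide the number each antibody would exclude by their total, donor by donor. Only antibodies causing negligible loss can share the dump channel. Otherwise I'll leave them separate or drop them.

The evidence for this pattern is narrow, and my clones may behave differently. If staining looks odd, I'll retitrate and try another clone. Staining alone won't tell me which cells are committed.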